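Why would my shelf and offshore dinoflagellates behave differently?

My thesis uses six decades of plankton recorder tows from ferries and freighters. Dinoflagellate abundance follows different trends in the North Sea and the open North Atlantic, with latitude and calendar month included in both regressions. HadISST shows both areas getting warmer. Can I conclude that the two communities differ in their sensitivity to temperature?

Ocean temperatures vary far more across a province than they rise over decades, so changing ship tracks can hide or reverse warming, even with your covariates. Your shelf samples may have warmed while your offshore samples cooled. That contrast rests on limited evidence, so check both areas.

Run `SST ~ factor(month) + centered_latitude + year` on each area's complete HadISST grid. Rerun it on just the towed cell-months, binned and weighted like your dinoflagellates. Compare the year coefficients, with confidence intervals. If they diverge offshore, your apparent difference in sensitivity could reflect where the ships went.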